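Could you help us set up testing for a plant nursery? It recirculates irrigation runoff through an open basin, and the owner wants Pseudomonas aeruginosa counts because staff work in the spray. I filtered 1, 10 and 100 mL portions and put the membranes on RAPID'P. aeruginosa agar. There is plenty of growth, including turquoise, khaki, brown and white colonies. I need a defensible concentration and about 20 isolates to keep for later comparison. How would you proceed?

The most important choices are to include the brownish colonies and to check that your picks grow directly on the agar.

In treated effluent, another water with heavy background flora, most P. aeruginosa have a brown tinge, while colonies that are only blue or green are mostly other organisms. Some unwanted species also grow on the membrane yet fail on the medium itself, for reasons that are not established. Restreaking removes roughly a quarter of effluent presumptives and spares almost all true ones. The evidence is limited and does not cover nursery runoff, so include the check in steps 7 and 8.

1. Filter fresh portions and incubate at 41.5 °C for 21 ± 3 hours. Work from membranes with 10–80 colonies.
2. Record all blue, green, brown and mixed shades as presumptive, including your khaki colonies.
3. Streak each onto fresh RAPID'P. aeruginosa agar without a membrane, fitting up to eight on a plate. Incubate as before.
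4. Keep those that regrow in a target colour. Divide their number by the millilitres filtered and multiply by 100 to obtain CFU per 100 mL.
5. For 20 isolates, start from at least 30 presumptives, taken without favouring turquoise ones. Adjust that allowance once you know your own yield.
6. Identify isolates by MALDI-TOF before storing them, because some other species will survive the restreak.
7. On several early membranes, streak every colony, including white ones, onto non-selective agar in parallel and identify it. This lets you name the organisms that fail on the selective plates.
8. Tally true and false positives (TP, FP) and negatives (TN, FN), both before and after restreaking. Calculate sensitivity as TP/(TP+FN), specificity as TN/(TN+FP), and the false share of presumptives as FP/(TP+FP).

If the false share drops markedly with little change in sensitivity, adopt the procedure for the basin. Repeat the check if you change the temperature or medium. In particular, do not expect the same benefit on mPA-C agar.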